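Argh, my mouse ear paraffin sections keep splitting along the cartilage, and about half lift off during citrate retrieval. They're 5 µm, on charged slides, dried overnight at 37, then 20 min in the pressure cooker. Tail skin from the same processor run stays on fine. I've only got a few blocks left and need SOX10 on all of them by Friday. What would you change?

I'd drop the pressure cooker and bake the slides harder. Ear cartilage grips glass poorly and swells during retrieval, which fits with your tail skin surviving.

1. Chill the faced blocks on wet ice for 15 minutes, then cut slowly at 4 µm with a fresh blade. If they split, rotate the block so the blade meets the ear end first.
2. Float briefly at 40 to 42 °C in clean water without adhesive, since overspreading pulls skin from cartilage. Use fresh charged slides, or Superfrost Plus Gold if available.
3. Drain upright, dry overnight, then bake at 60 °C for an hour or two. Bake any spares you've already cut, too.
4. Retrieve in citrate in a 95 °C water bath for 20 to 30 minutes, cool in the buffer, and wash gently.

Try this first on two spare ear sections, with tail as your SOX10 control. If they still lift, use 70 °C overnight. If they hold but stain weakly, try Tris-EDTA at pH 9, though it's harder on adhesion.

Cut all your backups in one sitting to avoid losing tissue to refacing. A split along the cartilage is still scorable if the skin stays flat, and on pigmented ears a red chromogen makes SOX10 easier to tell from melanin.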